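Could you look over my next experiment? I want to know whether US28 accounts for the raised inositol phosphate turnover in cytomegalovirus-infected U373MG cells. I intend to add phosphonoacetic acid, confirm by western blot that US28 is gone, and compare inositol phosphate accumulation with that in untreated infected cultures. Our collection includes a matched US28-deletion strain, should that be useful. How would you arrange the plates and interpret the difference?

Make the deletion strain your decisive comparison. In these cells, blocking viral DNA replication leaves US28 essentially undetectable on a blot, yet most of its signal remains. Your design would show little change and could lead you to dismiss the very receptor responsible. The drug also affects other viral genes.

1. Run wild-type and deletion infections side by side, each with and without phosphonoacetic acid.
2. Label with tritiated myo-inositol, allow three hours of accumulation in 20 mM lithium chloride, and express inositol phosphate counts as a fraction of total incorporated label.
3. Confirm that untreated wild-type infection signals above the deletion.
4. Subtract the deletion value from the wild-type value within each treatment. The difference is the signal attributable to US28.
5. Blot parallel wells at several exposures to document the protein.

Expect deletion to bring signaling to background. If the drug-treated wild-type cultures signal well above their deletion controls, call them active despite the empty lane. Base your conclusion about US28 on wild type versus deletion.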